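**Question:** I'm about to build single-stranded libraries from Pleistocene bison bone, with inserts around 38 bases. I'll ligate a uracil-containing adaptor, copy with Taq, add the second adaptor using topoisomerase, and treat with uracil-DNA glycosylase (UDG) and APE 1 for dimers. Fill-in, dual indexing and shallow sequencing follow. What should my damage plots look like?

**Best answer:** Notice that you're adding enzymes for a housekeeping job while the thing you want to measure is within their reach. Enzymes act on any accessible substrate, so measurements made afterwards can read low. People who detach macrophages by long, warm digestion meet this when the surface marker CD11b fades, probably because it gets cut along with the cells' attachments.

Your exposed marker is deaminated cytosine, which is uracil and therefore a UDG substrate. The bison will tend to look less convincingly ancient than it is.

Specifically, expect a 5′ C-to-T rise with little or none at the 3′ end, despite the copying step. That lopsidedness is a known but unexplained behaviour of this protocol, and yield and mapping won't flag it. To keep both signals, order the adaptor with an abasic dSpacer where the uracil was, and skip UDG and APE 1. Amplify with a uracil-tolerant polymerase. You'll still suppress dimers, though less effectively with very little DNA, so find your lower limit using input dilutions and a blank.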